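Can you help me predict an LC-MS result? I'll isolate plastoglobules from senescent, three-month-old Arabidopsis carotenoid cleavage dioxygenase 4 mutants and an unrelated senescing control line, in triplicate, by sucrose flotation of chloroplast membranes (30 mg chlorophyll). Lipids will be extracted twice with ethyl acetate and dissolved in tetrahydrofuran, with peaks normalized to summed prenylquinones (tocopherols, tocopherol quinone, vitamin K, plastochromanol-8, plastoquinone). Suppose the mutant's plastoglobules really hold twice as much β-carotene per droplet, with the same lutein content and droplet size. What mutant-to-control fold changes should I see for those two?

If tight triplicates gave the wrong answer, the likeliest hidden cause would be the denominator. Each measured fold change equals the true change per droplet divided by the change in summed prenylquinones per droplet, which the mutation or a different senescence stage could shift.

Erasing the β-carotene increase would require that sum to double. CCD4 cleaves carotenoids and has no established role in prenylquinone turnover. These lipids also make up a substantial part of the droplet, so doubling them at constant size would require major remodelling. Summing them further cancels interconversions such as tocopherol oxidation. A rough 20% shift is more credible and would give about 1.7–2.5 for β-carotene, with lutein moving to about 0.8–1.25 and revealing the bias.

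Thylakoid contamination could add carotenoids to both samples and compress the difference. Flotation separates the buoyant droplets well from dense membranes, however, and substantial contamination would show as chlorophyll. Ordinary recovery losses largely cancel in the ratios.

The expected mutant-to-control fold changes are therefore about 2 for β-carotene and about 1 for lutein, expressed relative to summed prenylquinones.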